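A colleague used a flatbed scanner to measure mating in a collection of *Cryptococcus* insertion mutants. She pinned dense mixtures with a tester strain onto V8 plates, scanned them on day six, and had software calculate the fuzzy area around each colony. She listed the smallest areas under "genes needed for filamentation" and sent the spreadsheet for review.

That heading is premature, because a disrupted repressor can produce filaments by roughly 8 hours and little fuzz days later. Retest the hits under a microscope. Spread diluted crosses at matched counts over V8-coated slides, and score filaments per microcolony in the uncrowded interior at 8–9, 18 and 44 hours. Reclassify mutants that start before wild type and have more interior filaments as likely repressor losses. Delayed, scarcer filaments support the original heading. Experience varies between laboratories, so run spots in parallel to see whether the two readouts disagree here.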